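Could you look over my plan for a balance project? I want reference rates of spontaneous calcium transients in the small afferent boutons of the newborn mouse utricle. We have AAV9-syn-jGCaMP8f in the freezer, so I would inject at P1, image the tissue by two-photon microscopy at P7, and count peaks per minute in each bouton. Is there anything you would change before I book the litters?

A quick count could label active boutons as silent. Weakly expressing endings give too few photons for small transients to clear the noise, however modern the sensor. In young cochlear terminals, this viral approach can cost about nine tenths of detections, probably for that reason.

Build your reference with a transgenic such as Snap25-GCaMP6s, after confirming that its boutons are bright in living tissue. The cochlear evidence is limited and may not transfer to the utricle, so image injected pups alongside and plot rate against baseline brightness. Until the groups agree, treat viral rates as lower bounds.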